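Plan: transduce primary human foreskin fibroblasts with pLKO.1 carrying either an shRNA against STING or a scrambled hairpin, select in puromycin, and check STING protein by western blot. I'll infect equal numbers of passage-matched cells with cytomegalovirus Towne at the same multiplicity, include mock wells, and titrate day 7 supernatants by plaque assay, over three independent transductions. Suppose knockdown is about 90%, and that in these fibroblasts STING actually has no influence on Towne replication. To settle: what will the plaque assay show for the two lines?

Your comparison depends on whether anything besides STING separates the lines. Lentiviral transduction can provoke interferon, but that response generally fades over a few days, while selection and expansion take roughly one to two weeks. Both lines also receive the same vector and puromycin. A hairpin-specific effect on cell health is possible, but it would need to cut output by roughly threefold to stand clear of ordinary variation. Nothing here suggests that, and your mock wells should reveal gross toxicity.

The cells could also run out before harvest. Towne takes roughly three to four days per cycle, so day 7 allows about two rounds at low multiplicity, while at high multiplicity the yield will be near its plateau. That could hide a real difference in growth rate, but under your assumption there is none to hide. The same goes for the residual 10% of STING.

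You should see essentially the same titre from both lines, probably within about twofold, with no consistent direction across the three transductions. Absolute yields will depend on multiplicity, with roughly 10⁵ to 10⁷ PFU/ml plausible for a well-infected culture, and mock supernatants should give no plaques.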